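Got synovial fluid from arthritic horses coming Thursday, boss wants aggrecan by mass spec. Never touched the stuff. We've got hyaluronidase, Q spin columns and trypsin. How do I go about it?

I'd thin the fluid with hyaluronidase, enrich aggrecan on the Q columns to remove most of the albumin, then digest with trypsin. Check your hyaluronidase before Thursday. The Streptomyces enzyme is specific for hyaluronan, but the testicular one also cuts the chondroitin sulfate that binds aggrecan to Q. Order protease-free chondroitinase ABC too, as it improves coverage.

On arrival, note any blood, spin at 3,000 g for 15 minutes, and freeze aliquots at −80 °C. Dilute 200 µL with an equal volume of 50 mM acetate, pH 6, containing protease inhibitors and EDTA. Add about 10 units of Streptomyces enzyme and incubate at 37 °C until it stops stringing, usually a few hours.

Dilute fivefold in acetate buffer with 6 M urea and 0.15 M NaCl, load, wash with 0.3 M NaCl, and elute with 1.5 M. Exchange into Tris acetate, pH 8, on a 10 kDa filter and add 50 mU chondroitinase for three hours at 37 °C. Reduce, alkylate, trypsinise overnight at 1:50, desalt, and inject about 500 ng. Search the full horse proteome, including unreviewed entries.

If you only have testicular enzyme, or want fragments lacking sugar chains too, skip Q and digest 50 µg of treated fluid protein directly, ideally for targeted MS. Either way, try one sample before committing the rest. Report aggrecan by domain, since Q may lose cleaved N-terminal G1 while enriching the pieces that carry chains. If G1 matters to your boss, run that first sample both ways to check.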